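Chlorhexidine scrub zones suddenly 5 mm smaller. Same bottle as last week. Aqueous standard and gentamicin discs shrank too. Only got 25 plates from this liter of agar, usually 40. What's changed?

Your agar is almost certainly too deep. A liter over 25 plates is 40 mL each instead of your usual 25 mL, which in 90 mm dishes gives about 6 mm rather than 4 mm. More of the active diffuses downward, so every zone shrinks. With the standard and gentamicin down too, there is no reason to suspect the scrub.

1. Check depth first by cutting a plate across and measuring it. Repour at a measured 25 mL on a level surface, aiming for 3.5 to 4.5 mm.
2. If the depth is right, check the inoculum, since a heavy lawn also shrinks every zone. Adjust fresh overnight colonies to 0.5 McFarland, swab within 15 minutes, apply discs within another 15 and incubate within 15 more.
3. If zones stay small, check the medium. Too little water would give both fewer plates and more concentrated agar. Remake it, confirm pH 7.2 to 7.4 for Mueller-Hinton, and try another lot if that fails.

Run a leftover plate beside the new ones using the same suspension. If only the new plates give your usual zones, you have confirmed the batch was responsible. Repeat the affected tests rather than adding 5 mm, because depth affects each agent differently.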